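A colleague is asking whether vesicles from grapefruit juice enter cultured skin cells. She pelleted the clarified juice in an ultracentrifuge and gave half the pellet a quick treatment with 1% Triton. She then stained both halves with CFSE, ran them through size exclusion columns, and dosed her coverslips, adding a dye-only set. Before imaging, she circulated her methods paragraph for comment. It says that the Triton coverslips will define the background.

That background definition needs checking. Her Triton coverslips could show nearly undiminished puncta while the dye-only set stays dark, because unlysed vesicles and protein aggregates both stain and elute early. She should compare the two eluates by electron microscopy, particle counting, and fluorescence. Intact bilayers would justify trying stronger lysis, and fluorescent particles without them would justify a density gradient. Until then, she should subtract dye-only signal and claim only cell-associated CFSE-labeled material. The scant evidence comes mostly from tumor vesicles, so her own checks must settle it for grapefruit.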